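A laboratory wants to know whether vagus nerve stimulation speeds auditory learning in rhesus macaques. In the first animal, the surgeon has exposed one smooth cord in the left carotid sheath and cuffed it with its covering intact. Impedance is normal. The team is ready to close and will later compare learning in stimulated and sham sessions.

What could that comparison get wrong? It could credit the vagus with sympathetic effects, because the rhesus sympathetic trunk often adjoins or joins it. Impedance cannot reveal this.

What should precede closure? Trace the trunk under magnification and separate it, opening any shared epineurium while sparing fascicles. Then recuff the vagus.

How is placement checked? Deliver 30-second trains during spontaneous breathing under propofol. Breathing should repeatedly slow by over 20%, with little cardiac change. Tachycardia suggests sympathetic capture, although evidence is thin, so inspect, reseat and retest.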